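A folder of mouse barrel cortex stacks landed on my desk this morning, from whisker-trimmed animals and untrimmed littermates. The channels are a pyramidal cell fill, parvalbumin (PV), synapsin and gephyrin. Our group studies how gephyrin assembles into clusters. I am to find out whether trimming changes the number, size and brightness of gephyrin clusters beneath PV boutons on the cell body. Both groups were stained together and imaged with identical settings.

Is gephyrin the right readout here? It causes trouble when it stands in for all PV synapses, especially in a comparison of soma with dendrites, because it goes undetected at perhaps a fifth to a third of somatic synapses and only a tenth of dendritic ones. But I have been asked about the scaffold itself. A bouton with no detectable cluster beneath it is part of the outcome I am measuring. I can go ahead with ordinary gephyrin analysis on these stacks.

1. I'll have the filenames coded so that I score blind, and check that the gephyrin channel isn't saturated.
2. I'll reconstruct each soma from its fill and measure the surface area, using cells at comparable depths in the section.
3. I'll identify PV boutons that touch that surface and contain synapsin.
4. I'll segment gephyrin with size and intensity thresholds set against background, following one rule for both groups.
5. I'll assign a cluster to a bouton when it belongs to the filled cell and their edges are no more than 0.15 µm apart in 3D. Shifting the gephyrin channel will tell me how many pairings to expect by chance.
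6. For each cell, I'll record clusters per unit area, cluster volume, background-subtracted intensity and the fraction of contacts with a cluster. I'll keep total contacts too, in case bouton number changes.
7. I'll compare groups with the mouse as the experimental unit, then vary the thresholds to see whether the answer holds.

In the write-up I'll call these detectable gephyrin clusters at somatic PV contacts, since very faint ones may fall below threshold. That is the quantity the group wants, and the four channels I have are enough to measure it.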